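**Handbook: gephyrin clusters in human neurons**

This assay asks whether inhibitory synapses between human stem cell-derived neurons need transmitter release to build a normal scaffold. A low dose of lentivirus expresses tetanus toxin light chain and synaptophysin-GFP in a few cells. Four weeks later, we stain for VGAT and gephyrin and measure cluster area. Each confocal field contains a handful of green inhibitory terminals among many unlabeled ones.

1. **Infect two sets of sister coverslips on the same day.** Give one the toxin virus and the other a matched reporter-only virus, at similarly sparse labeling. This step matters most. The toxin acts catalytically and can cleave VAMP2 where GFP is invisible, so no intensity cutoff makes unlabeled neighbors safe controls.

2. **Measure only clusters clearly apposed to a green, VGAT-positive terminal in both sets.** The controls are then free of toxin and share any viral preference for cell type.

3. **Skip receiving cells with GFP in the soma or dendrites.** This lowers the risk of postsynaptic toxin effects.

4. **Stain parallel coverslips for VGAT and uncleaved VAMP2.** Pick terminals with the VAMP2 channel hidden, so that the answer cannot guide selection.

5. **Estimate the silenced share of neighbors as f ≈ (q − b)/(s − b).** These are the VAMP2-negative fractions among unlabeled terminals in toxin cultures (q), green terminals in those cultures (s), and terminals in toxin-free cultures (b). The evidence for hidden silencing is qualitative and from one culture system, so our cells need their own estimate. A neighbor comparison retains roughly (1 − f) of the true difference, however many clusters you measure.

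6. **Confirm the block by depolarization-evoked FM dye loading.** Include a time before synapses form, because our question concerns assembly.

7. **Analyze with coverslip as the treated unit and differentiation batch as a block.** Virus is applied to whole coverslips, so clusters are not independent replicates.

8. **Compare overall activity between the sets.** Their networks may differ, and this design alone cannot prove that an effect is synapse-specific.

9. **Review older neighbor comparisons.** A null may be real, but it remains inconclusive until you measure f or repeat with reporter-only controls. Dilution alone cannot explain away a detected difference. Neighbors are acceptable if f is demonstrably small or each is verified by intact VAMP2 or dye uptake.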